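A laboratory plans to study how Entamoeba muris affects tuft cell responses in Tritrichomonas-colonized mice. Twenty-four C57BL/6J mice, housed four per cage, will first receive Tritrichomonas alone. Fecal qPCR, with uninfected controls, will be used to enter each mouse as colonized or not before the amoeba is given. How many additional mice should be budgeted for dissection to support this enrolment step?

Model answer: None are needed. The plan does use shed material to learn about an internal population, which can mislead when shedding stays level as the population contracts. During co-infection, fecal Tritrichomonas copies can conceal a cecal decline, perhaps by underrepresenting protists in mucus. Cecal burden is what tracks ileal tuft transcripts, and neither ileal qPCR nor cecal succinate reliably replaces it.

That error, however, requires a comparison of amounts. Enrolment asks only whether the protist is present, and feces are suitable for confirming colonization.

The laboratory should therefore collect fresh pellets from each live mouse, extract DNA with bead-beating before and after five minutes at 95°C, and run the qPCR beside the uninfected controls. It can enrol the positive animals and keep all of them for the experiment.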